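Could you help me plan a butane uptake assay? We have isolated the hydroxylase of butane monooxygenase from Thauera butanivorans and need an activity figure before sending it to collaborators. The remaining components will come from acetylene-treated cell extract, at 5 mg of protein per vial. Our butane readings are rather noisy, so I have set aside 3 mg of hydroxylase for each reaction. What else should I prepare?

Prepare a dilution series, because 3 mg could give you less signal than 0.5 mg. The extract contains only so much reductase and regulatory protein. Too much hydroxylase is thought to spread scarce partners so thinly that few molecules have everything needed for turnover.

1. Multiply the extract protein by 0.1 to get your starting dose, here 0.5 mg.
2. Assay 0.125, 0.25, 0.5 and 1 mg with identical extract, butane and NADH. Deal with the noise by running replicates.
3. Include buffer alone, acetylene-treated extract alone and mock-treated extract. Spike another mock-treated vial with 1 mg to detect suppression by your protein.
4. For doses that give proportional increases, divide the gain over treated extract by the hydroxylase mass. Tell your collaborators that this value is apparent, since it depends on partner supply.

The starting ratio comes from limited work on isoprene monooxygenase, which can fail at only 2.5 times that dose. Your enzyme may peak elsewhere, and the series will help locate that point. If uptake stays at background, try smaller doses or equimolar regulatory protein, then examine iron content and subunit composition.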